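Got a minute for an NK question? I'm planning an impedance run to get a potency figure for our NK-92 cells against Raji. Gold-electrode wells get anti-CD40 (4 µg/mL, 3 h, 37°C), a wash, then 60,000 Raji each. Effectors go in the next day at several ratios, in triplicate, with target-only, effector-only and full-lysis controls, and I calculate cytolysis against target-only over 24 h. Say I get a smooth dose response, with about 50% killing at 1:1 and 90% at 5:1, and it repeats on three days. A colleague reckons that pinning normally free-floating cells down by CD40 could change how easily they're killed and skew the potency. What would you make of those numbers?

CD40 ligation can alter adhesion molecules and Fas on B cells, so it's a reasonable thought. But Raji are already activated cells rich in adhesion and costimulatory ligands, and NK-92 kill mainly through perforin and granzymes, so I'd expect any shift to be modest. The targets stay exposed from above, and standard NK-92 lack CD16, so the coating won't trigger antibody-dependent killing. Every ratio also gets the same tether, and your controls cover spontaneous detachment and effector signal.

I'd take the numbers as real, reproducible, dose-dependent killing. Report half-maximal cytolysis at about 1:1 and 90% at 5:1, at 24 hours against tethered Raji, and use that as your potency figure.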